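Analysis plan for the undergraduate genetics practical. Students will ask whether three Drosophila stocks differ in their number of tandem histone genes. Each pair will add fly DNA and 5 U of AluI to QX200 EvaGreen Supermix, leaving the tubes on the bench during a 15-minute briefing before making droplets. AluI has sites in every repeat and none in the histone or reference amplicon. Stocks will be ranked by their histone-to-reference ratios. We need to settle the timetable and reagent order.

Both depend on whether AluI cuts during the briefing, since repeats left attached share droplets and could distort the ranking. Under these conditions, HindIII-HF and BamHI-HF leave genomic DNA nearly intact, while ScaI-HF digests it. The mix's salts may suit some enzymes badly at room temperature, or its dye may obstruct them. AluI could fall into either group, even with a vendor's endorsement.

Before term, the demonstrator will give about 140 ng of fly DNA 5 U of AluI in 22 µL of 1× supermix for 15 minutes in the teaching room. This will go on an agarose gel next to enzyme-free DNA and an AluI digest in its supplied buffer.

If the supermix lane resembles the enzyme-free DNA, we will repeat the gel with 5.5 U of ScaI-HF, provided its sites divide the repeats and avoid both amplicons, or otherwise with another suitable enzyme. Any substitute must also pass ddPCR with blanks and a fresh standard. If AluI gives a smear matching its buffer digest, we will order it for the class and keep the timetable.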